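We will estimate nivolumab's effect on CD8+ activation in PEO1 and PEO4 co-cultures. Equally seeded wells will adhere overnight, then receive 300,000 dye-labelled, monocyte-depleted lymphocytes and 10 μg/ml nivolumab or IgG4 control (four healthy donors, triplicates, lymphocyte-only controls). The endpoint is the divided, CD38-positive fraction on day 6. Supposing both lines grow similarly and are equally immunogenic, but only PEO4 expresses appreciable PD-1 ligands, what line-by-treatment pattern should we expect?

A CD8+ cell entering the well settles onto cancer cells that have had a night to recover their surface proteins. Most lymphocytes recognise nothing and stay quiet. An alloreactive minority receives a receptor signal, raises PD-1 over the next day or two, and begins dividing. On PEO4, these cells meet PD-1 ligands and are restrained unless nivolumab is present. On PEO1, they meet little ligand, so the antibody has little restraint to remove. At 10 μg/ml, nivolumab should remain saturating throughout.

One concern is that the cancer cell to lymphocyte ratio could favour one line. To create a false interaction, it would have to give substantially different stimulation or crowding in the two cultures. With equal seeding, similar growth and equal immunogenicity, a T cell has much the same encounters in either well. The ratio may change the size of the response, but it is unlikely to create the difference between lines.

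The responding cell also releases interferon-γ, which can induce PD-L1 on its neighbours, and activated lymphocytes carry some PD-L1 themselves. Strong induction on PEO1 would narrow the contrast, but the stated ligand difference excludes that provided it holds during co-culture. Lymphocyte ligand is available in both cultures and should contribute only a small shared effect, particularly with monocytes removed.

Finally, the cell must still show its response at harvest. Dye dilution is a lasting record, and CD38 stays raised for days, so day 6 suits this endpoint, and brief handling will erase neither signal.

The expected pattern is therefore a line-by-treatment interaction. With IgG4, PEO4 should give a lower divided, CD38-positive fraction than PEO1. Nivolumab should raise the PEO4 value towards the PEO1 level while changing PEO1 little, and lymphocyte-only wells should stay near background. The magnitude will vary between donors and may be modest, given the limited costimulation.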